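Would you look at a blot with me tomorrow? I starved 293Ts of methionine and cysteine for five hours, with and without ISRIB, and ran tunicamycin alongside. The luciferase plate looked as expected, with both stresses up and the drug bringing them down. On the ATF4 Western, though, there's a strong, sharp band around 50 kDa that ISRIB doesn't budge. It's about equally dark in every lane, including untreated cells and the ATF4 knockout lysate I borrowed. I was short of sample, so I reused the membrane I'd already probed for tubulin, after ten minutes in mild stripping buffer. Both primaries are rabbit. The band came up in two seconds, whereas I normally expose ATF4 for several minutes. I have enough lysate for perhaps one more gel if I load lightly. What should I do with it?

That band is almost certainly leftover tubulin, so save your lysate for a fresh membrane. Tubulin runs at about 50 kDa, right where ATF4 does, and ten minutes of mild stripping can leave plenty of rabbit primary for your secondary to find. The two second exposure, even intensity and signal in the knockout all fit. This blot therefore says nothing against your luciferase result.

If you want confirmation without spending sample, compare it with your original tubulin image. The bands should match in position, shape and lane-to-lane quirks. I wouldn't rely on harsher stripping, because even a trace of tubulin signal would swamp ATF4 over several minutes.

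For the last gel, use narrow wells and load as much as you can while keeping protein equal. Include untreated, both stresses with and without ISRIB, and the knockout. After transfer, image a Ponceau or other total protein stain as your loading control, so you don't need tubulin at all. Probe for ATF4 overnight at 4°C at your usual dilution, using freshly diluted antibody and a clean tray, since the solution used on the old membrane may have picked up tubulin antibody. With a light load, use a high-sensitivity substrate and take exposures from about 30 seconds to ten minutes.

Real ATF4 should be faint or absent in untreated cells, rise with both stresses, fall with ISRIB and be missing from the knockout. Ask whether that knockout lysate came from stressed cells, as an unstressed one is a weak test of specificity. Under methionine/cysteine starvation, ISRIB may only partly lower ATF4 even with luciferase at baseline, possibly because the reporter is weakly induced and misses changes in ATF4 transcription and turnover. If the tunicamycin induction is blocked, the drug is working, so report the two readouts separately and use the blot for claims about protein.

If the signal is too faint, repeat the five hour treatment with one well of a six-well plate per condition, lyse quickly in about 100 µl of hot SDS buffer because ATF4 turns over fast, and load 20 to 30 µg. You can go ahead on this basis, and if you'd like to go through it tomorrow, paste in these details with both images.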